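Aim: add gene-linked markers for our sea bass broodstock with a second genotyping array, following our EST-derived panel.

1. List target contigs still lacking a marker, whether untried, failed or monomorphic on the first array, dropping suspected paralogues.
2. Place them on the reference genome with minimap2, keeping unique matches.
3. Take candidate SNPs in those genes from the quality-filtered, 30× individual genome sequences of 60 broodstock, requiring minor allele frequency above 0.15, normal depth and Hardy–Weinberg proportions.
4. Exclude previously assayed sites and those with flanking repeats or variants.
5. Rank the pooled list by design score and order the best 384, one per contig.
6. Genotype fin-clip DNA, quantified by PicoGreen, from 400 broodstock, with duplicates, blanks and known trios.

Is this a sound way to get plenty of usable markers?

Array genotyping depends on a real polymorphism lying within single-copy sequence that is continuous in genomic DNA. The main question is whether contigs left over from an EST panel can supply this, since the list is enriched for earlier failures and a design score cannot detect every cause of failure.

EST-derived assays commonly fail because a probe crosses an unseen intron, while monomorphic results often reflect sequencing errors or alleles absent from the fish tested. Those causes should not carry over here. The new candidates come from genomic sequence, so their flanks are the ones present in fin-clip DNA, and previously assayed sites are excluded. With 60 broodstock sequenced at 30×, a minor allele frequency above 0.15 means at least 19 copies among 120 chromosomes, which is strong evidence of real variation in the relevant stock. Pooling untried and previously unsuccessful contigs is therefore reasonable.

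Gene duplication could carry over, because it affects the whole locus. However, removing suspected paralogues and requiring unique placement, normal depth and Hardy–Weinberg proportions should catch most cases, including copies collapsed in the reference. Sea bass is diploid and lacks the recent genome duplication that complicates salmonid arrays. Variants under probes could cause null alleles, but the flanks are screened in the same population, and the trios provide a further check.

Transcript contigs need spliced alignment, which minimap2 supports, and poor placement would mostly lose targets rather than produce bad assays. Family structure might likewise push some good sites outside Hardy–Weinberg proportions. Filling the array requires at least 384 eligible contigs, but that count will be known before ordering, and whole genes usually offer several candidate sites each.

The risk of poor marker yield appears low, because the likely causes of the earlier failures are either bypassed or filtered out. Some assays will still fail, as on any new array, but confidence is fairly high that most will be usable. Go ahead as planned.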